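If you traced cell lineages with a drug-activated label, you'd assume that no drug means no label. But in mouse mammary glands, pregnancy can produce marked clones without any doxycycline, probably because the switch leaks. One cell type then seems to have become another.

Similarly, you'd expect a "kinase-dead" enzyme to catalyse nothing. Yet LKB1's K78I mutant can restore gene expression in knockout cells, probably through residual activity, making catalysis seem dispensable. In each case, a responsive system seems to enlarge what was supposed to be zero.

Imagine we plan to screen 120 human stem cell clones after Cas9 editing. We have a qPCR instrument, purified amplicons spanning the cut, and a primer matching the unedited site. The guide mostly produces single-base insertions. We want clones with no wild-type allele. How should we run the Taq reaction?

Where is our assumed zero? It rests on one small change, and such changes often leave a remainder. Occasional mismatched priming corresponds to the weak kinase, and its products are inherited through later cycles like the lineage mark. We should suspect that good clones will appear to retain wild type.

Small indels can amplify in standard 1.5 mM MgCl₂. Labs disagree about whether heat is sufficient to stop them, so test two variables on wild type and sequenced one-base mutants. Run an annealing gradient that includes 4 °C above the primer's melting temperature. Alongside it, titrate magnesium from 0.75 to 1.5 mM, finely across 0.8–1.0 mM. Choose conditions that consistently amplify wild type and leave the mutant traces flat.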